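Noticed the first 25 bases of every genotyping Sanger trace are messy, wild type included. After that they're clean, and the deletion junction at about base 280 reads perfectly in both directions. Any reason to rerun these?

No, there's no reason to rerun them. The first 20 to 40 bases of a Sanger read are normally messy, because the shortest fragments resolve poorly in the capillary. Seeing the same thing in wild type fits that, and a junction at base 280 that reads cleanly in both directions is well supported.

Trim the poor bases, align the rest to your reference and call the genotypes. If you ever need to read that opening stretch, use the opposite read or a primer at least 50 to 100 bases further out.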